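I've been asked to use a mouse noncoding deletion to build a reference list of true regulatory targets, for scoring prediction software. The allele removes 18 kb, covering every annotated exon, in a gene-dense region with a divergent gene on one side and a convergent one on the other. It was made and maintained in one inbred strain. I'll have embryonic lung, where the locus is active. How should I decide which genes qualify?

The usual objection would be linked variants carried over from another strain, but there is no other strain in this line's history. What bothers me more is equating "changes when the piece is gone" with "depends on the function I care about". Pieces tend to do several things, and removing one stops them all. I remember that replacing GFP's lysines to protect stalled chains from degradation in yeast also leaves the protein scarce, possibly through misfolding, so it becomes a poor reporter of aggregation.

Besides any regulating, my 18 kb may halt polymerases coming from both directions. Promoters that the annotation misses could outlive those stops and drive RNA into the flanking genes. The divergent one could gain reads without its own promoter doing anything, and the convergent one might be suppressed by antisense transcription. I'd list false targets and penalize software for correctly rejecting them.

So no neighbor qualifies on fold change alone. I'll order stranded libraries and read the coverage across the full interval in wild type and mutant, using CpG islands as clues to hidden starts. I'll test counts by strand in intergenic windows common to both alleles, and assemble mutant reads to find RNAs spanning the junction. Any gene joined to such an RNA, once confirmed by long reads, gets labeled "allele effect, regulation unresolved" and stays out of the scoring.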